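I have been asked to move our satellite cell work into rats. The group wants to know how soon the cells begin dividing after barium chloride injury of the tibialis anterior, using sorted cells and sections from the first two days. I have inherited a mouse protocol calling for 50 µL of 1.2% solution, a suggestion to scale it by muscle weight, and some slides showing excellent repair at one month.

Before scaling anything, I need to ask what that dose does to the cells I am timing. In mice, 50 µL wipes out most satellite cells by 18 hours and makes the remainder divide late. Even 10 µL costs about half. The gap closes later, so those slides cannot reassure me.

Volume is therefore my main decision. I will scale from 10 µL instead, keeping the concentration at 1.2%. That is only a starting guess, since the mouse evidence is thin and may not transfer to rats.

I will pilot that volume and one on either side, with anaesthesia and analgesia, collecting at 18 and 48 hours alongside uninjured animals. For each, I will divide cells per injured muscle by cells per uninjured muscle and verify the loss with Pax7 sections. Cutting at several levels should expose missed patches, which I will tackle through needle placement first.

Then I will adopt the smallest volume that injures reliably, calculate muscles per sample as cells needed divided by a low-end yield, and report counts alongside Ki67 percentages.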